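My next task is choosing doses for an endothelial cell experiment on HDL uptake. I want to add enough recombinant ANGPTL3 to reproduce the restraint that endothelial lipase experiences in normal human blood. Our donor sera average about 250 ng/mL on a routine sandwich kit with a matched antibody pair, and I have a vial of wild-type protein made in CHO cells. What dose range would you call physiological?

The natural first choice is 250 ng/mL, but that probably supplies more than twice the physiological amount of inhibitor. Your vial should be mostly active trimer, while your kit also counts the inactive full-length monomer that seems to dominate serum. Reassay the donors with a single N-terminal monoclonal serving for capture and detection, so monomers give no signal, using a confirmed trimer standard. Because supporting data are sparse, verify that size-fractionated serum gives one early peak, boosted by added wild type but hardly by monomeric L124A. Bracket that trimer concentration, without assuming identical inhibition in vivo.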